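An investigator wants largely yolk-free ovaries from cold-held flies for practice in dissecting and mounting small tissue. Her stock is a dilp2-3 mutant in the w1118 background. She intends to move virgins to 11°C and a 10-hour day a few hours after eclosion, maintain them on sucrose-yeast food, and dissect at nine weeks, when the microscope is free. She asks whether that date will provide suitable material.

Whether a convenient date will serve depends on genotype. With Canton S, nine weeks would be a poor choice, because its deep arrest at around three weeks has faded by then and about half the females carry yolk. Ordinary w1118 would also disappoint, as yolk grows steadily more common in that strain during the cold.

These females, however, lack dilp2-3. Like dilp5 mutants in the same background, they remain more arrested than either of those strains through nine to twelve weeks. The usual expectation that cold-held ovaries stay undeveloped is reasonable for them, and the planned date lies within that span. There is no narrow window to catch, and nothing to gain from rearranging the microscope booking.

Normal husbandry is enough. Keep temperature and lighting steady, supply fresh food every three weeks, and set up spare females to cover deaths and damaged preparations. Look at each ovary as it comes out, setting aside any with yolk. The investigator should dissect at nine weeks as she intended.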